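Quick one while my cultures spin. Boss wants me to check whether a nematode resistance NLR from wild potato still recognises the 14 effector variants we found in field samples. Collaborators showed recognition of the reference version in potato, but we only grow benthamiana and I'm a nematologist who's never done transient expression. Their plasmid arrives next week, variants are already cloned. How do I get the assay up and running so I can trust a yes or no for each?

Co-infiltrate Agrobacterium strains carrying the receptor and each effector into benthamiana and score cell death. Potato NLRs often work there, but get the reference pair working before you test the variants.

Ask your collaborators now for the reference effector, a known positive pair such as Rx with PVX coat protein, GFP and p19. Check that your variants and the reference share a plant binary vector and tag, and lack the signal peptide, since the receptor is intracellular. Sow plants weekly and practise with GFP while you wait.

- Transform each plasmid into GV3101, allow two days for colonies, and grow overnight cultures at 28 degrees with selection.
- Resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone. Mix to a final OD600 of 0.3 each for receptor and effector and 0.1 for p19, then leave for two hours.
- Use plants four to five weeks old, before flowering. Wearing eye protection, press a needleless 1 ml syringe against the underside of an expanded leaf, push gently and outline the patch. A tiny nick helps.
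- Put the reference pair and receptor alone on every leaf, and test each variant alone too, balancing the OD with empty vector.
- Keep plants at 22 to 24 degrees and score blind from days three to seven. Aim for six plants per variant in each of three separate weeks, rotating patch positions.

A yes is reproducible death that needs both receptor and variant. A no needs a healthy patch, a working reference on that leaf and variant protein detected by western blot, because an unstable effector also looks unrecognised. Sample for that at two days, without receptor. Report weak responses as partial.

If the receptor kills alone, lower its OD to 0.1 and omit p19. If death persists, try nrc2/3/4 knockout benthamiana. Many potato NLRs signal through helper proteins called NRCs, and some may activate benthamiana's versions without an effector. If the knockout stays green, run the assay there with a wild potato NRC in every mix. Try NRC2 first, and check that receptor plus helper kills only when you add the reference effector.

If the reference pair fails while Rx works, check expression and try untagged versions. Should it still fail, the receptor may need a potato partner, so send the variants to your collaborators for testing.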